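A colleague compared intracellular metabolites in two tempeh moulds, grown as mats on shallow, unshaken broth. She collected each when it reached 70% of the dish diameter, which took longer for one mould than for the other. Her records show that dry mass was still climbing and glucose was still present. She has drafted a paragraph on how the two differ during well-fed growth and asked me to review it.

A mat spanning 70% of the diameter covers 49% of the surface, which was probably too late. In shallow, still broth, half the free amino acids can be gone at 20% coverage. Neither of her checks would reveal this, since mass keeps rising after amino acids run out and glucose does not establish that nitrogen remains. The moulds may also respond differently to depletion, creating or hiding metabolic differences.

I recommend repeating the harvest according to what remains in the broth. With one batch and depth, she should pilot each mould from 10% to 80% coverage, filter the liquid, precipitate protein, and measure free amino acids. Dividing by the concentration in uninoculated broth gives the fraction remaining. She should harvest where about half or more remains, assay every experimental dish, and confirm that both moulds leave similar concentrations. A preset acceptance window of 40–70% is reasonable, though untested.

The 20% guide comes from oomycetes in rye broth, so her pilot must establish her own timing and whether another nutrient runs out sooner.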